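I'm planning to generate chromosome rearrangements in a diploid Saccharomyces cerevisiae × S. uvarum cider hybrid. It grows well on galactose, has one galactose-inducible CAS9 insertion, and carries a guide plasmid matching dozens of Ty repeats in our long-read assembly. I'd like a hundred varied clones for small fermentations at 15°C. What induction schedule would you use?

**Best answer**

The usual worry is whether the guide has targets in an unusual strain, but your assembly settles that.

I'd look instead at how a severe handicap hangs on one dispensable gene. Grow such a population long enough and cells that shake off the handicap dominate. Slow yeast living on a split essential gene, for example, can regain the intact protein overnight, probably because recombinants outgrow the rest.

Your cells' way out is losing CAS9, so a long induction could kill most of the library while adding little. In diploid S. cerevisiae, days of cutting leave about one cell in a thousand, mostly without CAS9. Those survivors nevertheless have about three alterations apiece, probably because cutting is what costs them the gene. A few hours gives just as many, with most cells alive.

I can only suspect that your hybrid behaves similarly. Start with two to four hours on galactose, then glucose, and run a small continuous induction beside it. Count survivors, cure the guide plasmid, and sequence a dozen clones from each, including those lacking CAS9. If the yields are close, build your collection from the pulse.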